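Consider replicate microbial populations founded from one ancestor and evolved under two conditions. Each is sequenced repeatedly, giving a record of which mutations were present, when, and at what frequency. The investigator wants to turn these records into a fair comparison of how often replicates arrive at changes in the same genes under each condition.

Repeated sequencing captures both mutations that stay and mutations that appear once, the latter including short-lived lineages and calling errors. A lasting mutation is rediscovered in successive samples, whereas every sample can contribute fresh transients to a pooled list.

Let two populations have persistent changes in U distinct genes, of which S are shared. Their Jaccard similarity is S/U. Now let transients contribute T further genes, each private to one population. The intersection is unchanged, so

J(all) = S/(U + T) = J(persistent) × U/(U + T).

When T equals U, similarity halves. Two conditions with identical S/U will therefore differ whenever T/U differs. Subtracting chance overlap cannot reverse this scaling, and for tens of genes among thousands that correction is only around a hundredth or less. A frequency cutoff removes only the transients that stay below it. To remove the rest, we must use time, which leads to the following procedure.

First, discard ancestral, synonymous and low-frequency calls, and tally the time points for each remaining mutation within its population. Tallying by gene would let separate transients masquerade as one lasting change.

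Second, form gene sets from all mutations and, separately, from those with a tally of two or more, whether or not they fix.

Third, count the genes lost from each population, and see whether the losses follow condition, coverage or batch.

Fourth, calculate the between-condition difference in mean within-condition J for both versions. Permute whole populations to test it, since each contributes to several pairs.

Finally, report both, judging lasting parallelism by the persistent version. Dilution predicts a shrinking gap and greater losses in the less similar condition. A gap that remains needs a further explanation.

The algebra is exact under its assumptions, but evidence on the typical size of the effect is thin, so measure it in your own data. The filter needs a time series, can lose real adaptation under sparse sampling, and can retain hitchhikers and recurring errors. It also excludes final-sample newcomers, so check the effect of restoring those at high frequency.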